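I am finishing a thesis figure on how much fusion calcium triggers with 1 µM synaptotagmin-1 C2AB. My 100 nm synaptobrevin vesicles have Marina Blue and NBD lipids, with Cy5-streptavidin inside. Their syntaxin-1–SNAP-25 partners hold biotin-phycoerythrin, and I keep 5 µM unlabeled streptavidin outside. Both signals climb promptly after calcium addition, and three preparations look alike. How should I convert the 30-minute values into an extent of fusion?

Hold off converting them until you have swapped the probes. Under C2AB stimulation, lipid signals and even leakage-protected content signals can be much weaker the other way round, however reproducible your present traces are.

Load syntaxin-1–SNAP-25 vesicles with both lipid dyes and Cy5-streptavidin, and synaptobrevin vesicles with biotin-phycoerythrin. Check that diameter, lipid concentration, protein content and probe spectra match the corresponding originals. Run both pairings together, using independent preparations, and plot each separately.

Agreement lets you proceed to calibration. If the gap exceeds batch variation, neither amplitude, nor their mean, is your extent of fusion.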